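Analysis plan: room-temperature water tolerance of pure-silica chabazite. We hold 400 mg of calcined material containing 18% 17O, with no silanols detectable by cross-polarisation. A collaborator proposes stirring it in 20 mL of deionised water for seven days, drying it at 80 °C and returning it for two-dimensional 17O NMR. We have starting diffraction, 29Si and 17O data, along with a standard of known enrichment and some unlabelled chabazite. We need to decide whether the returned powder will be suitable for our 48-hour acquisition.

The deciding measurement will be retained 17O per milligram. Liquid water exchanges oxygen with hydrophobic frameworks even when silanols are undetectable, because bonds can break and re-form without the pores filling. Diffraction and 29Si NMR may change little, so neither will count as evidence of label retention.

1. We will predict the loss. The exchanged fraction is f = (x − x0)/(xw − x0), where x0 and x are the initial and final framework 17O fractions and xw is that of the excess water. For chabazite stirred for a week, we will assume that f approaches one half. Enrichment would fall from 18% to about 9%. This is a rough expectation inferred from uptake, so it requires checking on our batch.

2. We will predict the time needed. Signal scales as 1 − f and the required scans as 1/(1 − f)². At f = 0.5, our 48-hour acquisition becomes eight days.

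3. We will protect the stock. It will stay dry, and the collaborator will use unlabelled chabazite wherever the isotope is unnecessary.

4. We will test 40 mg in 2 mL of water with the proposed duration, stirring and drying. We will not extrapolate linearly from an overnight soak, since exchange can level off. If shaking is acceptable, we will test it separately, as it tends to cause less exchange and less damage.

5. We will measure the dried portion, untreated stock and standard by short-flip-angle 17O MAS, normalising for mass and scans. We will calculate f with an allowance of several percentage points. Any standard that has been wet will first be recalibrated.

6. We will confirm framework labelling by triple-quantum MAS, which excludes mobile water, without inferring selectivity between sites. Damage will be assessed separately by 29Si NMR and diffraction, since stirring can create silanols.

We will release more labelled powder only if 48/(1 − f)² hours fits the available instrument time.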